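A yardstick misleads when the experiment changes its length. Take drugs that trap topoisomerase enzymes on broken DNA. The dose giving half-maximal breakage is defined against each enzyme's own maximum. In a resistant variant that maximum can collapse while the midpoint stays normal, so the variant looks sensitive until you express breakage against input DNA.

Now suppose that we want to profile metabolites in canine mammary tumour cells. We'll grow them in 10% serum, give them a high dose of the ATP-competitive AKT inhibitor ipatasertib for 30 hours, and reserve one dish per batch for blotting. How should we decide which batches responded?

Any verdict needs a reference, and the customary one, total AKT, is the drug's own target. Like that maximum, it may shrink, while actin offers an outside scale, as input DNA does. Halve AKT and pAKT/total AKT doubles with no added phosphate. Demand constant AKT and you could discard your best batches.

Prolonged ATP-competitive inhibition can lower total AKT. In these dog cells that's only a suspicion, so run about three pilots, checking viability, and fix your limits from them. Let them set pAKT's direction too, since it usually rises but sometimes falls. Then pass batches with even actin and less pS6 than vehicle, confirmed with pPRAS40. Allow AKT to drop, but don't require it.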